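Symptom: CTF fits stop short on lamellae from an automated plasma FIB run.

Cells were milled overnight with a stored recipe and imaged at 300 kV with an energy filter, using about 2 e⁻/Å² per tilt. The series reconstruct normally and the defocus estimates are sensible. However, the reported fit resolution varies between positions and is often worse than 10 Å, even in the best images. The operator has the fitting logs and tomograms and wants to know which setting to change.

Likely cause: The recipe leaves too much material. The top and bottom of a lamella lie at different defocus values, whichever ion source cut it. A wide spread probably smears the outer Thon rings, and a longer exposure records the same smeared pattern.

Raising the dose is therefore unlikely to cure this. From about 1 to 9 e⁻/Å², expect untilted images to earn higher confidence scores while their fits end in much the same place.

Remedy:

1. In every series, find the image in which the beam is perpendicular to the lamella. Allow for the milling angle, since this is usually not stage zero.
2. Copy its score and its maximum fitted resolution into separate columns.
3. Measure the thickness at that position from the tomogram, because the recipe's nominal value may be wrong.
4. Graph fitted resolution against measured thickness, and find the thickness that meets your requirement.
5. Set the final polish to reach that thickness, or acquire only in areas that already do. This is the step that matters most. A ceiling near 180 nm is a reasonable start for averaging work, but it is not a known threshold for CTF fitting.
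6. After the next run, verify that thickness has fallen and that the fits reach finer spacings. A rise in score alone does not show that the fault is fixed.

Choose the tilt scheme to suit alignment and averaging. A good default is 3° steps over ±60°, giving 120/3 + 1 = 41 images at about 3 e⁻/Å² each from a total of 120–130 e⁻/Å².

Limits: Support for this remedy is correlational and comes from a single cell type, so use your graph to judge the likely gain. Dose may still matter at high tilt, below 1 e⁻/Å² or in thin purified samples. To test it, compare positions of equal thickness.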